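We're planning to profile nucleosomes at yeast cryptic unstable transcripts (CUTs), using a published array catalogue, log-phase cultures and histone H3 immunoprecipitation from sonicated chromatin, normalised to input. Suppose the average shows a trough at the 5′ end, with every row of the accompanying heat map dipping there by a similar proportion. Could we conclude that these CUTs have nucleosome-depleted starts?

Most people would ask about nuclease sequence preference, but sonication involves no nuclease.

Your design also resembles a troublesome one, in which a mean over an inherited list displays something that only a few members possess. That happens at CUT 3′ ends. Entries whose accumulation without Rrp6 can't be confirmed supply most of the apparent dip, probably because they belong to another class.

Such a distortion requires the members to differ in the feature being averaged. In your supposed result, every locus has much the same trough. Whichever entries are true CUTs therefore have it, and removing the others would leave the curve essentially unchanged.

So yes, draw that conclusion. Present the full-catalogue average with its heat map, without retesting membership.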